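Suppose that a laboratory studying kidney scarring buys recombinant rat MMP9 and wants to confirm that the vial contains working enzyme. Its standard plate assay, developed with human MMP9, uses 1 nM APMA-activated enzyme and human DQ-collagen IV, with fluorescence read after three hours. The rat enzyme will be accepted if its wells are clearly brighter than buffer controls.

Active MMP9 can give a flat collagen IV trace. At about 1 nM, the human enzyme digests this substrate, whereas bench experience says to expect no usable signal from mouse enzyme that cleaves gelatin. Whether rat MMP9 behaves similarly is not established, so test it on a second substrate.

Run rat and human enzymes at 1 nM on both DQ-collagen IV and DQ-gelatin, each at 25 µg/ml, with no-enzyme blanks. Read the gelatin at 30 minutes. If the rat enzyme cleaves only gelatin, accept it as active and use gelatin for its assays.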